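If yeast die when you add a degradation tag to their weakened, essential kinase, you might hastily conclude that degradation has been triggered. But they can die with the system switched off. The tag itself probably pushes an already feeble protein below what survival requires.

Similarly, you might dismiss a ring-forming enzyme that fails on a FLAG-tagged peptide. Yet it can close the ring when a more neutral tag is substituted, possibly because FLAG's charge interferes. Another enzyme tolerates FLAG perfectly well. What a tag does depends on its company.

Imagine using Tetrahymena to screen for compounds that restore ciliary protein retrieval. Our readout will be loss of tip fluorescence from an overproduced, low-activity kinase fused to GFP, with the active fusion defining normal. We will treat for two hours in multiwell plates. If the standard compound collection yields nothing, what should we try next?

The whole screen rests on a molecule altered twice, and two alterations together can do what neither does alone. Our mutation resembles the yeast's weakened allele, and our active fusion is the forgiving pairing that hides trouble. Here the combination may add a behaviour, probably because GFP molecules cling together once locally concentrated. We could be trying to cure a retrieval defect that was never there.

Tip accumulation can come from the tag even when the identically tagged wild type shows none. So, before buying another collection, put an unrelated monomeric tag on both kinases, with the same promoter, linker and position. Establish that the wild type remains active, and compare all four untreated at similar expression. Screen further only if the mutant still stands out under both tags.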